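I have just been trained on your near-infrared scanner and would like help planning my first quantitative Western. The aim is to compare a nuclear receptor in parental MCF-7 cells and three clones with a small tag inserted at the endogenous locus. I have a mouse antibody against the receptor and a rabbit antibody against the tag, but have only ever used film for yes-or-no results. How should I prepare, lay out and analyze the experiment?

Run both antibodies on one blot, using the receptor signal to compare the lines and the tag signal to confirm identity. Check that the receptor antibody's epitope is away from the insertion.

Grow three independent sets of all four lines, matching confluence and medium, since hormones affect receptor levels. Lyse in RIPA with inhibitors, sonicate to recover chromatin-bound receptor, and measure protein by BCA. First run a twofold dilution series, about 2.5 to 40 µg, and choose a load where both antibodies and total protein respond linearly.

Put each complete set on one gel, varying the lane order. Transfer to low-fluorescence PVDF or nitrocellulose, image a total protein stain, then destain and block for an hour without Tween. Incubate with both primaries overnight at 4°C, starting at 1:1,000. Use cross-adsorbed secondaries at about 1:15,000, anti-mouse in the cleaner 800 channel and anti-rabbit in 700. Include single-primary controls once. Label with pencil, because ink fluoresces.

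Scan without saturation, subtract local background, and divide each receptor signal by its lane's total protein. Include any smear, and both bands if tagged and untagged forms separate. Plot each clone relative to its parental control, showing all three replicates, and run statistics on log values, matched by set. A shift shared by all clones suggests a tag effect, while one outlier suggests clonal variation.

Even a small tag can sometimes weaken blot signal without lowering abundance, so confirm any drop by immunostaining with the receptor antibody, especially if the band smears or splits. If the tag is cleavable, also blot SDS-free lysates of all four lines with and without protease, and judge abundance from the cleaved samples.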